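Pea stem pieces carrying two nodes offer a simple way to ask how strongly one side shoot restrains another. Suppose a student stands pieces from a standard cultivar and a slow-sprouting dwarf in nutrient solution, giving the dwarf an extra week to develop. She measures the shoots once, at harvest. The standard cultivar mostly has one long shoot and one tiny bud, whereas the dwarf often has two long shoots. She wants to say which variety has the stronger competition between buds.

Calling the dwarf a weak competitor would assume that its shoots grew at the same time. One may instead have suppressed the other, stopped, and then been caught up. The relative growth index (RGI), the longer length divided by the combined length, ignores this order. Shoots of 57 and 3 mm would score 0.95, yet the same piece scores 0.53 if the leader halts and its partner reaches 50 mm. An extra week does not ensure matching stages, and it leaves more time for catch-up.

The student should repeat the experiment, measuring both buds daily. For each piece, she should plot upper against lower bud length and join successive days. A diagonal path supports weak competition. A path along one axis shows dominance. A path that follows an axis and then bends sharply toward the diagonal suggests strong inhibition followed by release. She can then compare how often each pattern occurs in each variety.

Such handovers occur in certain Arabidopsis lines, but their frequency in pea is unknown. Until she has the paths, her dwarf result is ambiguous.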